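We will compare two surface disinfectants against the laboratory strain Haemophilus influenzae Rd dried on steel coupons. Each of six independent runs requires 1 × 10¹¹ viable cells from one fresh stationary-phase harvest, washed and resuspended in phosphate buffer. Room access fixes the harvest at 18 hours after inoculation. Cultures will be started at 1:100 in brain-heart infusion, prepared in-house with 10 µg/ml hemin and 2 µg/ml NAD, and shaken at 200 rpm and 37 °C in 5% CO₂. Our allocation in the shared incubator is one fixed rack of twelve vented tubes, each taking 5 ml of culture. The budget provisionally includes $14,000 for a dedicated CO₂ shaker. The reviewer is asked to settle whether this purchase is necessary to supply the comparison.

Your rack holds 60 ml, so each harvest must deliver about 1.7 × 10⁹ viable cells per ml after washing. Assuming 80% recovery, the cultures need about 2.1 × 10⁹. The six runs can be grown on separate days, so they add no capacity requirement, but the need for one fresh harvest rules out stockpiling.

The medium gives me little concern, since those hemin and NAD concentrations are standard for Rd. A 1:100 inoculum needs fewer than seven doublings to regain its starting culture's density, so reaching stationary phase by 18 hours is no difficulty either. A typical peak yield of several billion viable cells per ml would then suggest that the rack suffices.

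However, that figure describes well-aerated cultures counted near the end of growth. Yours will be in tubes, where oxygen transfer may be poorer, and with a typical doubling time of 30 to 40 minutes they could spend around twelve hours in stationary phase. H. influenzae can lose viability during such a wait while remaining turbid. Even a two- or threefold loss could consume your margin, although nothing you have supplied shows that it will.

Could you make that wait less damaging? The cells spend it in their own acidic waste, and you prepare the broth yourselves, so you could start it more alkaline. From first principles I would have risked only a few tenths of a pH unit and could have promised no gain. The useful range has been found by trial, and it is surprisingly high. Ordinary broth leaves under a billion viable cells per ml at 18 hours, while broth started at pH 9.0 leaves nearly three billion. Neutralised acid is the suspected reason, and the finding covers few conditions, but that yield would clear your 2.1 × 10⁹.

My recommendation is to withhold the $14,000, since you probably will not need it. Bring cooled, autoclaved broth to pH 9.0 with NaOH, filter it, and add the hemin and NAD just before use. On three separate days, grow six tubes of this beside six of your usual broth, harvest and wash at 18 hours, and count on chocolate agar. If the six alkaline tubes consistently supply more than 5 × 10¹⁰ CFU, a full rack will meet your requirement. You can then delete the item and use that broth for every run, testing both disinfectants on the same harvest.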